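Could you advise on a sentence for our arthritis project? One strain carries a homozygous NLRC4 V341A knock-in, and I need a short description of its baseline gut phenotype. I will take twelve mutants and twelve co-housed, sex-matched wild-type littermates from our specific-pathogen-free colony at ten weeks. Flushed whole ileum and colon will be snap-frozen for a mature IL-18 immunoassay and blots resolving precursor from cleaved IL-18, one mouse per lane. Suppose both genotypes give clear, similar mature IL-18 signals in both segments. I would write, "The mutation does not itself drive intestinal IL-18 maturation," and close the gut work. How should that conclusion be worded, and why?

The proposed sentence makes a causal claim, so the comparison must be able to reveal an effect of the mutation if one exists. Twelve matched littermates per genotype are adequate for a large difference. Snap-freezing limits cleavage after collection, individual lanes expose variation, and the blot guards against an immunoassay mistaking precursor for mature cytokine.

The wild-type animals, however, are not an unstimulated reference. Their clear mature IL-18 signal shows that something already drives processing without the mutation. Specific-pathogen-free status excludes only listed organisms, leaving commensal bacteria and often Tritrichomonas protists, which can stimulate epithelial inflammasomes and IL-18 production. Co-housing equalises that exposure but does not remove it. A shared stimulus could bring both genotypes to a similar level and conceal processing that the mutant would sustain alone. Such masking is unproven here, but the design cannot exclude it.

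Flushing and homogenising also determine what is counted. Cleaved IL-18 is released from cells, and epithelial cells with active NLRC4 can be expelled into the lumen. Flushed tissue therefore reports the retained pool, omitting cytokine that has entered the circulation or been washed away. Equal pools can accompany unequal production. Dilution by muscle and stroma matters less, since it should be similar in both genotypes.

The supposed result thus supports a description of tissue levels under these housing conditions. That is sufficient for an arthritis project, without further experiments to establish mechanism.

Write, "At ten weeks, mature IL-18 levels in flushed whole ileum and colon were similar in homozygous NLRC4 V341A mice and co-housed wild-type littermates in our specific-pathogen-free colony." Close the gut work with that sentence, which can be stated confidently. Omit "does not itself drive", because microbial stimulation and cytokine release risk hiding a real effect of the mutation.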